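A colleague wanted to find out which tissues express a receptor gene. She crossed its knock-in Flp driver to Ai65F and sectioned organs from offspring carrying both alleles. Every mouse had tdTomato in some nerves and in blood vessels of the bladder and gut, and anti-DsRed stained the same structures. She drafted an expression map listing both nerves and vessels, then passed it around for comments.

The vessels are probably background. Ai65F can make real tdTomato in tracheal, bladder and gut vessels without Flp, so neither antibody staining nor repetition links the signal to her gene. Evidence for this pattern is limited, and she should check it by imaging the same organs in reporter-only mice, matching reporter copies, staining and exposure. Only labeling that requires Flp belongs on the map. She should also check labeled and unlabeled cells for transcript in each tissue, because a cross that reports well in one can miss most expressing cells in another.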